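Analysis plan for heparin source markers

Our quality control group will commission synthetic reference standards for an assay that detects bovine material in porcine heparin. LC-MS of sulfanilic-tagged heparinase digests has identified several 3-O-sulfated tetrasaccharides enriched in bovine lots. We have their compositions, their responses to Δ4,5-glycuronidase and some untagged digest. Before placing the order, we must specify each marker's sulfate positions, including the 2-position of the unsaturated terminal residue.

No specification will include a terminal 2-O-sulfate merely because the marker withstood glycuronidase. Many such tetrasaccharides withstand it with a free 2-OH, perhaps most in bovine digests, although that estimate rests on limited evidence. We could therefore pay for an isomer with the correct mass and a misplaced sulfate.

Each marker will instead be tested with Δ4,5 2-O-sulfatase alone. The reaction will contain 20 milliunits of enzyme and 100 µL of tagged digest diluted three- to fivefold in 5 mM sodium phosphate, pH 7.0. After 24 hours at room temperature, we will compare it with untreated and positive controls. Conversion to a differently retained species 79.96 Da lighter will indicate 2-O-sulfation, while no change will suggest a free 2-OH. We will not require the product to yield to glycuronidase, since it too may resist.

Diode-array spectra of the untagged markers must corroborate each call. With references of both kinds measured identically, a sulfated terminus should peak about 2 nm below the usual maximum near 232 nm.

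Markers with conflicting results will be withheld from the order. The remaining sulfate positions will need separate evidence, such as NMR.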